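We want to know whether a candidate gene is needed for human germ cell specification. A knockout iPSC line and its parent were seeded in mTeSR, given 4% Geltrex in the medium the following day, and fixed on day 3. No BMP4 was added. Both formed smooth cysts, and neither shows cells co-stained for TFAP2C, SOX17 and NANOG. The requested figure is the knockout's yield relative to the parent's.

Reporting no difference between genotypes would mistake a failed induction for a dispensable gene. To see why, follow how a positive cell arises.

Matrix added soon after seeding produces mixed cysts, in which amnion-like cells induce neighbours to become germ cell-like. Matrix added at 24 hours produces epiblast-like or amniotic tissue without germ cell-like cells, even in the parent.

Yield is Y = triple-positive cells / all cells, and the gene's effect is R = Y(knockout) / Y(parent). A late overlay sends the denominator to zero, leaving R undefined. Counting more fields cannot repair that.

It follows that the cultures must be repeated. Seed both lines on 1% Geltrex at 30,000 cells/cm² in mTeSR with 10 µM Y-27632. At 2 hours, apply medium containing 4% Geltrex, mixed cold, retaining the inhibitor until 24 hours after seeding. Replace the overlay daily.

Calculate R across independent differentiations only once the parent gives a few percent on day 3. The timing window is only roughly known, so first check the parent with overlays at 2, 12 and 24 hours.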